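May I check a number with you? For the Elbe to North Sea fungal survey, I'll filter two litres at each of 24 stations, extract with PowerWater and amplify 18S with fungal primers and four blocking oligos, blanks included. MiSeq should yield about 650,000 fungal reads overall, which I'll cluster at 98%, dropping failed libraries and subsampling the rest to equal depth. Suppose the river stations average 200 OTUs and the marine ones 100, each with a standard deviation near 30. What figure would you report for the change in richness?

Going from 200 to 100 is a loss of 100 OTUs per station, so richness halves between river and sea. Could shallow sequencing produce that? Let me see: 650,000 reads across 24 stations is about 27,000 each. Libraries will be uneven, so your common depth will be lower, but even 10,000 reads would give an average of 50 per OTU in a river sample. At that depth, a taxon making up 0.05% of the reads should appear about five times and would seldom be missed. Some very rare taxa will escape, probably more in the richer river samples, which would tend to understate the gap. And since you're dropping failed libraries and subsampling the rest, neither habitat gets more sequencing effort than the other.

So the number stands. I'd report 50% lower observed OTU richness at marine stations, 100 versus 200, giving the standard deviations of 30 and your subsampling depth. With about twelve independent stations per group, the 95% confidence interval for the difference would be roughly 75 to 125 OTUs.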